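Anyone analysing brain scans would expect the software's brain mask to contain the brain. Apparently it needn't. The mask keeps bright voxels, and EEG equipment worn in the scanner can darken real cortex enough to exclude it. One affected participant can erase a region from the group analysis.

I also read about tracing mutations that restore maize pollen fertility. Insisting that every fertile descendant carry the candidate can throw out the correct gene, since crosses select for new restoring mutations elsewhere. Both requirements describe most real cases, but are enforced on all.

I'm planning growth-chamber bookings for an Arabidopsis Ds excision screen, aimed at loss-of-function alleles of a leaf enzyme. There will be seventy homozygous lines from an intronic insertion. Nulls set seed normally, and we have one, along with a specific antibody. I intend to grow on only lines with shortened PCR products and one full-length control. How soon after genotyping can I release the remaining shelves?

My timetable lets a single expected trait decide what survives. Band size is my mask, and a mutant with a subtle or remote lesion would be the dark cortex, or the correct maize gene, rejected unexamined. I'd recover too few alleles and come away believing that they all involve sizeable deletions.

A Drosophila Minos line can lack detectable protein even with the element entirely gone and its exons intact. The evidence is a lone allele of uncertain cause, so whether Ds does this needs checking. I'll hold the shelves until I've immunoblotted leaves from all seventy lines alongside wild type and the null. Lines with reproducibly low protein stay, regardless of band size, and I'll book another generation for complementation crosses to the null. Those that fail to complement get the whole locus sequenced, including introns, against the parent. My control must show normal protein and growth.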